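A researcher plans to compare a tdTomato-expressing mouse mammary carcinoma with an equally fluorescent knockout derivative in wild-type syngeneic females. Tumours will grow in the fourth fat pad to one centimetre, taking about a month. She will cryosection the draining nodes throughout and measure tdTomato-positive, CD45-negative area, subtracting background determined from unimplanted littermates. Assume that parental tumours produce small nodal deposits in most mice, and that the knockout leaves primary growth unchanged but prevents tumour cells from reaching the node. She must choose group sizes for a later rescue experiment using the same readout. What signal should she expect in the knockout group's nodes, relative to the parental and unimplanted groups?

If no knockout cells arrive, should the node look unimplanted? Only if tdTomato stays inside tumour cells. Does it? A centimetre-wide tumour sheds protein, vesicles and debris into lymph. The knockout is equally large and bright, so I expect similar drainage. The protein is fairly stable and can remain fluorescent after uptake.

Does excluding CD45 solve that? It removes most signal in macrophages and conventional dendritic cells, although their cytoplasm can look negative in sections. But lymphatic endothelial cells and follicular dendritic cells are CD45-negative, and both can retain antigen.

What else is tdTomato, besides a label? It is a foreign protein in a wild-type mouse. A month is ample time to make antibodies against it. Follicular dendritic cells capture the resulting immune complexes and hold intact antigen for long periods. That could produce red, CD45-negative patches in follicles without a single tumour cell. Could immunity simply eliminate the labelled cells? The tumours grow and the parental line seeds nodes, so that seems a smaller concern.

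Will the littermates correct for this? They correct for autofluorescence, but they have no tdTomato source. Is the extra area negligible? I can't assume so, because the true deposits are small and she is summing across the whole node.

I therefore expect the knockout signal to sit above the unimplanted background. It should be below parental on average, but the groups may overlap substantially. I am fairly confident of the direction and unsure of the size. Residual signal would not by itself mean that knockout cells reached the node.

She should size the rescue experiment from the measured parental and knockout difference and variance in a pilot, without assuming a zero baseline. In that pilot, I would stain for cytokeratin to check how much red area belongs to intact carcinoma cells.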